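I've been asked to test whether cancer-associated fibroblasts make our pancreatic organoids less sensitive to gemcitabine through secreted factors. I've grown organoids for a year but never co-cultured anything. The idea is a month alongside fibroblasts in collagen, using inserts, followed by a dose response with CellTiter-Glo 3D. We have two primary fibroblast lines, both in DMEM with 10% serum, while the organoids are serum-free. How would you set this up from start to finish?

I'd grow organoids in Matrigel domes in 24-well plates, with fibroblasts in collagen in 0.4 µm hanging inserts, which pass secreted factors. Compare each fibroblast line with cell-free collagen, in three independent runs.

First, spend a week finding a shared medium. Try organoid medium with 0, 0.5 and 1% serum, omitting A83-01 if tolerated because it blocks fibroblast TGF-beta signalling. Use the lowest serum that keeps both healthy in every arm.

Start with 50,000 early-passage, mycoplasma-free fibroblasts in 100 µL of neutralised 2 mg/mL collagen I, set for 30 minutes at 37 °C. Feed every two to three days. Split organoids and replace the gels weekly, since they contract.

Over weeks, fibroblasts can escape even 0.4 µm inserts. This varies between labs, and hanging inserts with fresh plates weekly should lower the risk, but check before crediting secreted factors: give the fibroblasts a stable fluorescent label and look for them in the domes before each split and before dosing.

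After the month, replate about 1,000 organoid cells per well in white 96-well plates and allow three days' recovery. Treat in triplicate with vehicle or nine gemcitabine concentrations from 0.1 nM to 10 µM for five days. Add an equal volume of CellTiter-Glo 3D, shake for five minutes and read 25 minutes later. Read a spare plate on dosing day for growth rate correction, since slower growth can mimic resistance, and compare areas under the curves.

That tests lasting resistance. Protection may need fibroblasts present, so also dose some intact co-cultures, removing inserts before lysis to exclude fibroblast ATP. Fresh, filtered 50% conditioned medium is easier for full curves and excludes contact, but loses two-way signalling.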